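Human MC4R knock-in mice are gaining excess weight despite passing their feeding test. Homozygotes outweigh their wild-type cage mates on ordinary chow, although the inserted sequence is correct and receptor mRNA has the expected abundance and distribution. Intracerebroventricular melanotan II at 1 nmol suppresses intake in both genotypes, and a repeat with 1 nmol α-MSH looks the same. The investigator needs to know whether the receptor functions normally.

Lower the α-MSH dose to about the smallest that reliably works in wild-type littermates. Nanomole injections can push an insensitive receptor to a full response, and a defect visible near 40 pmol may vanish by 200 pmol.

1. Locate that low dose with a wild-type pilot in three- to fivefold steps. Stay with α-MSH, which mice produce. Melanotan II is synthetic and mice lack β-MSH, so either could miss the relevant defect.
2. Compare the two receptors' concentration-response curves in cells at matched expression, preferably by direct G protein activation. If response = maximum × dose/(dose + ED50), a k-fold potency loss is clearest at √k times the wild-type half-maximal dose. For a tenfold loss, aim near three times the ED50 measured in animals.
3. Give both genotypes vehicle, the low dose, and fivefold more α-MSH as a positive control. For 40 and 200 pmol, inject 2 µL of 20 and 100 pmol/µL.
4. Inject two hours before lights go off, record intake for five hours, and normalize to each mouse's baseline.
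5. Test the genotype-by-dose interaction. A significant response in only one genotype does not show that they differ.
6. Read a deficit limited to the low dose as reduced sensitivity. If knock-ins fail at both doses, include a potent synthetic agonist and examine trafficking. If littermates miss the low dose, increase it. If all responses are maximal, decrease it before accepting equivalence.
7. Follow body weight from weaning, since an affected line may diverge by about five weeks.

The suggested amounts have a narrow evidence base, confined to males, so let your pilot overrule them. If the receptor carries tags, they may contribute to the defect, which you can check by including an untagged version in the cell assay. A high dose alone is adequate only for detecting complete loss of function.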